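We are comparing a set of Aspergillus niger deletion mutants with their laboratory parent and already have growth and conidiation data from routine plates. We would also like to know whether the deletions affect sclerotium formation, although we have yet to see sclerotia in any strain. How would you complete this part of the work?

The usual approach is to inspect the growth plates, but the parent makes essentially no sclerotia there, so defects stay hidden. Pour dedicated plates of malt extract agar with 1% (v/v) Triton X-100, which can induce them abundantly. Adding the detergent to minimal or complete medium does not work. Spread about 25–100 conidia per plate, grow for six days at 30°C, and count sclerotia per well-separated colony under a stereomicroscope. Run the parent on the same batch, and accept a mutant's zero only when the parent responds and the mutant grows adequately.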